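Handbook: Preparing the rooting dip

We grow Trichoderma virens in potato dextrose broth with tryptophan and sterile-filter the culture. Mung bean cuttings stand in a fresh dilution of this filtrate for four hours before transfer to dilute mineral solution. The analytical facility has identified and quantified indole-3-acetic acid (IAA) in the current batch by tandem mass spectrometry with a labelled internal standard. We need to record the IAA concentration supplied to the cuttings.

1. Multiply the reported concentration by the fraction of filtrate in the dip. This usual calculation is right here. Broth values can mislead when a fungus must make IAA in dilute plant medium, where it may yield none detectable even with tryptophan. These cuttings receive the very filtrate that was measured, with its IAA already made and identified.
2. Record the result with the batch number, because batches vary.
3. Proceed with dipping, using equally diluted uninoculated broth with tryptophan as the control, since its ingredients can affect rooting.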